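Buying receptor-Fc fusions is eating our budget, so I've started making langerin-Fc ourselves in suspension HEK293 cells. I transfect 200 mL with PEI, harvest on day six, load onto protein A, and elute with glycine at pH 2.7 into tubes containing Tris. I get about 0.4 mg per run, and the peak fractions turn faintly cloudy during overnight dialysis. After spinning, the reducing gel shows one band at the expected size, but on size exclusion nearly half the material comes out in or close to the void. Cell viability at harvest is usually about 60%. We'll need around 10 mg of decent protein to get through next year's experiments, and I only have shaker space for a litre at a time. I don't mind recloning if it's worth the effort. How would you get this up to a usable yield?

Recloning is probably worth it if your construct includes langerin's neck. The neck forms trimers while Fc forms dimers, so the two can build networks that run in the void. Acid elution and the late harvest are the next suspects.

1. Split your next harvest between protein A and mannose-agarose. Load the latter in Tris-buffered saline with 10 mM calcium, after buffer exchange, and elute with 10 mM EDTA. If only the protein A material is aggregated, suspect the acid. If both are, suspect the construct.

2. Meanwhile, fuse just the carbohydrate-recognition domain to Fc through a flexible linker, and compare expression at 30 mL. You'll lose some avidity, which preclustering with anti-Fc can help restore.

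3. Elute protein A at pH 3.5 with 0.5 M arginine and neutralise immediately. Desalt into Tris-buffered saline with 2 mM calcium instead of dialysing. Avoid PBS, as calcium phosphate precipitates.

4. Feed the day after transfection, add about 3 mM valproate, and harvest above 75 to 80% viability, probably on day four or five.

You currently recover about 1 mg of usable protein per litre, so reaching 5 mg would cover the year in two or three runs. Check mannan binding against your commercial stock before scaling up, then polish by size exclusion and freeze aliquots. If yields stay low, make a stable pool or outsource one large batch.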